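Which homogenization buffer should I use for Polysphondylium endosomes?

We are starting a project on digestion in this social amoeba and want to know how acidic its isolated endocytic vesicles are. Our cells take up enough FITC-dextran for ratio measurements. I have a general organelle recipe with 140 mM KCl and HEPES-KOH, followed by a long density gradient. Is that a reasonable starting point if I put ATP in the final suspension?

I would start with sucrose as the osmotic support. In the related amoeba Dictyostelium, vesicles can clump and alkalinize when isolated with more than around 25 mM monovalent ions. The likely reason is that cations enter in exchange for protons while the chilled pump sits idle. ATP afterwards is an unreliable remedy, so you could end up measuring damage from your preparation.

For one litre, dissolve 71.9 g sucrose (210 mM), 4.77 g HEPES free acid, 1.05 g K₂SO₄, 0.35 g NaCl and 0.20 g MgCl₂·6H₂O. Set the pH to 7.3 using Tris, as KOH adds potassium, and add 0.154 g dithiothreitol just before use.

Keep this composition from homogenization to measurement. Drop the long gradient, which can also cost acidity. Simply clear debris in the cold, pellet for ten minutes at 20,000×g, and read soon after resuspending with 1 mM ATP and 10 mg/ml bovine serum albumin.

The evidence is mixed even for Dictyostelium and may not transfer to your species. Try several KCl levels, balancing osmolarity with sucrose, and examine both pH and aggregation.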